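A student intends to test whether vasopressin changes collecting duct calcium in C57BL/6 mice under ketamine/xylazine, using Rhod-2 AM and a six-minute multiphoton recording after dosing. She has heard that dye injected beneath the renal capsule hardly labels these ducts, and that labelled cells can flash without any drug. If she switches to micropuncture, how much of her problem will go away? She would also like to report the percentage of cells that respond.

**1. How far will micropuncture fix the labelling, and how is it done?**

It turns almost unlabelled ducts into unevenly labelled ones that are bright enough to image. Adding sulfinpyrazone to a subcapsular injection will not achieve this.

She should exteriorise and stabilise the kidney, dissolve Rhod-2 AM in DMSO, dilute it to 10 µM and fill a pipette with a tip of about 2 µm. Under a stereomicroscope, she punctures a superficial tubule or the adjacent interstitium and infuses at 5–10 nl/min for 15–20 minutes. She then looks for mixed, bulging cells downstream of a Y-shaped junction, confirming that these duct cells themselves contain dye and that flow continues. If they are faint, it is worth waiting about 30 minutes for de-esterification before increasing the dose.

**2. Will it get rid of the flashes?**

No. Some loaded cells still peak spontaneously at roughly three times their resting fluorescence. The purinergic blocker suramin abolishes these peaks, and natural variation in tubular flow is their likely trigger.

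She must therefore record six minutes of baseline to match her six minutes after vasopressin, imaging bright cells at 860 nm. Measuring over the nucleus, she calculates F/F₀ = (F − background)/(resting F − background), with the resting value taken between peaks. She compares peak size and frequency with baseline and with vehicle controls, counting each mouse as one replicate. She also follows luminal diameter as a rough guide to flow, since increased flow raises calcium in isolated ducts and vasopressin could act indirectly.

**3. Can she now report the percentage of responders?**

That figure remains unreliable, because a poorly loaded cell may give a flat trace too. She should finish with a positive control, such as local ATP, before calling any cell unresponsive, and base her conclusion on changes in peak size and frequency beyond those seen with vehicle.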